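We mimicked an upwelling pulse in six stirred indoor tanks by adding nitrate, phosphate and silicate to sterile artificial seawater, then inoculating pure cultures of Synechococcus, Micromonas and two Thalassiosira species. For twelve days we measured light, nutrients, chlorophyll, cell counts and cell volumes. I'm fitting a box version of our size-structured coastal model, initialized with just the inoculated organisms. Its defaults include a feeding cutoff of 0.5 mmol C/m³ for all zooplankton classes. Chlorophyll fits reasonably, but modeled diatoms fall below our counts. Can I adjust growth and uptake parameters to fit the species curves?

The standard move is to tune growth and nutrient uptake, and its weakness is that it can conceal a grazing error. When grazers of every size share a low-food cutoff, tiny cells can become dominant and diatoms scarce while chlorophyll looks fine. In that case, thresholds that rise with grazer volume should be tested first.

Your tanks, however, hold pure algal cultures in sterile medium, and the model starts with those same organisms. Nothing grazes in either, so the cutoff has no effect. Go ahead with your fit.

1. Convert counts and cell volumes to carbon for each species, using a diatom-specific relationship for Thalassiosira, since vacuoles lower its carbon per unit volume.
2. Start each simulated tank from its measured biomass and nutrients. Use the actual temperature, light level and day length, and turn off ocean exchange. Set sinking to zero if stirring kept the cells suspended.
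3. Set two tanks aside for validation and work with the other four.
4. Plot the natural logarithm of cell count against time. Take the slope of the early straight section as each species' nutrient-replete growth rate under your conditions. Give this step the most care, because small rate errors compound daily.
5. Estimate nutrient requirements from drawdown relative to biomass gained, using silicate to constrain the diatoms.
6. Fit growth, uptake and background mortality to the species and nutrient curves together. Use log biomass so that the rarer species still influence the result.
7. Vary each fitted parameter to see whether the data constrain it. Half-saturation constants are often poorly determined when nutrients run out between samples, so fix those at published values if necessary.
8. Predict the two reserved tanks and inspect the errors species by species, with chlorophyll as a secondary check.

If those predictions fall within the scatter among replicates, the fit is adequate for these culture conditions.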